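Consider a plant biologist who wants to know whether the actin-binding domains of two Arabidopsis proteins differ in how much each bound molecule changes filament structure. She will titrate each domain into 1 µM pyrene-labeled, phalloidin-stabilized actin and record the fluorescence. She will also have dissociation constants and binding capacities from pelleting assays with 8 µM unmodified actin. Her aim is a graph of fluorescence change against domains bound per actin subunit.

Pelleting data arise when filaments are spun out of a mixture and carry their bound protein with them. A gel of the pellet gives the occupancy, ν, which is fitted to ν = Bmax × F/(Kd + F), where F is the free protein concentration. Actin is usually kept fairly concentrated to give strong bands. Using the fit for a different sample assumes that Kd and Bmax are the same there.

That assumption sometimes fails. On rabbit skeletal actin, a short fragment of cardiac myosin-binding protein C binds dilute, labeled, stabilized filaments at roughly half the level calculated from more concentrated, untreated ones. A longer relative behaves as calculated over the range in which it acts. The cause has not been identified, and whether plant proteins show such a gap is an open question. It deserves checking, because counting twice as many bound molecules as are present halves the apparent effect of each. Two equally effective domains could then look quite different.

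The biologist should measure binding in the same mixture that she uses for fluorescence.

1. Prepare each domain with 1 µM actin, using the same pyrene labeling, phalloidin, buffer and temperature as in the cuvette.

2. Enlarge the samples so that the pellets can be quantified. A volume of 200 µl is workable.

3. Include concentrations across the entire fluorescence titration, with parallel tubes lacking actin.

4. Centrifuge, quantify the pellets against standards, and calculate ν = (moles of domain pelleted − moles pelleted without actin)/(moles of actin pelleted).

5. Graph the fluorescence change against ν, and compare the domains at equal occupancy.

6. Draw the curves predicted from 8 µM actin over the new binding points, and revise any earlier estimates where they separate.

She should neither halve her predictions by analogy with the cardiac fragment nor let agreement for one domain excuse the other from testing. Her graph should use measured occupancy wherever a domain's own prediction has not been confirmed.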